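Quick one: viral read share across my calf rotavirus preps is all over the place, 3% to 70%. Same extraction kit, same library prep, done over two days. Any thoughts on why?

Most likely it's the samples themselves. Rotavirus shedding varies by orders of magnitude with the stage of infection, and calf feces carry very variable amounts of bacterial and host RNA, so 3% to 70% is unsurprising with a perfectly consistent prep.

The quickest check is to plot viral share against RT-qPCR Ct on the extracts, colored by prep day, and classify the nonviral reads in a few of the best and worst libraries. The possibilities, in order, are these:

- If share tracks Ct, it's viral load, and the prep needs no fixing. Sample early in the diarrhea where you can, and give weaker samples more of the pool.
- If Ct is good but bacterial rRNA or host reads dominate, it's background. Make a 10% suspension in PBS, spin at about 10,000 x g for 10 minutes, filter at 0.45 µm and treat with nuclease before extraction. For existing extracts, use DNase, then precipitate single-stranded RNA overnight in 2 M LiCl at 4°C and recover the dsRNA from the supernatant.
- If share splits by day, suspect denaturation or any nuclease step. The dsRNA needs about 95°C for five minutes and immediate chilling before RT, and slow handling lets it reanneal. Repeating one high and one low extract side by side will test the library stage.
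- If a tenfold dilution shifts Ct by much less than 3.3 cycles, fecal inhibitors are involved, so dilute or clean up the RNA.

If you measured share by mapping to one reference, assemble a low sample de novo as well. A different genotype can map poorly, particularly in VP7 and VP4, and calves also carry group B and C rotaviruses.

You may not need to redo anything. At 3%, a million 150-base reads still gives roughly 240x across the 18.5 kb genome. If all eleven segments are well covered, carry on, and just top up any libraries that fall short.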